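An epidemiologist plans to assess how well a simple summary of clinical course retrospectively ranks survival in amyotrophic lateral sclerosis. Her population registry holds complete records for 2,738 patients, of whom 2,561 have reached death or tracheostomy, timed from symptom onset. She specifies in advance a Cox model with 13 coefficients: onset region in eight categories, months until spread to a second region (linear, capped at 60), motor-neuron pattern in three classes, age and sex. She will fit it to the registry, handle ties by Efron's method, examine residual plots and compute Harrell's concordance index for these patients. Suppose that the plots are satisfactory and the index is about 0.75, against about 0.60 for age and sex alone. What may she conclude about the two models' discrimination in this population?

Let's start with what reusing the patients does besides giving us a score. The fit absorbs some noise, and the index then rewards it. But we have 2,561 events for 13 prespecified coefficients, nearly 200 each, with no variable selection. We would expect optimism of roughly a few thousandths, against a gap of 0.15. A rare onset category might have a shaky coefficient, but it contributes few of the patient pairs. Efron's method handles tied times well, and with only about 6% censored, censoring has little room to distort the comparison.

Now we look at what else time to spread carries. It is learned after onset, and it runs on the same clock as survival, so someone who spreads at month 40 must have survived 40 months. Some concordance is therefore built in, and that share could be substantial. It would undermine a claim to predict survival at onset, or a claim that slower spread causes longer life. Her stated aim, though, is to rank survival retrospectively from a summary of the course, and for that the information is legitimately available.

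So we can let her conclude that the full model discriminates substantially better than age and sex in this population. It correctly orders about 75% of comparable pairs against about 60%, and bootstrap correction should barely move either figure. She should describe this as retrospective discrimination by the summary as a whole. Forecasting for living patients would need a separate landmark or time-dependent analysis.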